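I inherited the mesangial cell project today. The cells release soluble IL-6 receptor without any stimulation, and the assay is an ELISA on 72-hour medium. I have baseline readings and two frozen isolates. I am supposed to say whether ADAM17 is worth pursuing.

Most people would add BB-94 and abandon ADAM17 if release continued. But over three days, even high daily doses can spare ADAM17-dependent shedding. That is thinly documented, so I'll test it here by letting stable knockdown decide. I need two independent shRNAs, blots bracketing the collection, and soluble receptor per cell to compute 1 − (knockdown ÷ non-targeting control). I'll also overexpress TIMP-1, TIMP-2 and TIMP-3 individually, looking for inhibition by the last alone. If both hairpins reduce release, I continue. I stop only if strong depletion confidently excludes a meaningful fall.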